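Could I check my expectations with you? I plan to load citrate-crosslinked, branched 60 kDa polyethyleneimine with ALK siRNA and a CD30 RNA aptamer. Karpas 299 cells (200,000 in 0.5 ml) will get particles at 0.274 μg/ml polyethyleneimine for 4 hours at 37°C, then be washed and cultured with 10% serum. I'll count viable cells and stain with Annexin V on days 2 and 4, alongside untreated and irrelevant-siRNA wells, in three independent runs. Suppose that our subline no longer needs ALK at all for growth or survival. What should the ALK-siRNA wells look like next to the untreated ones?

Let's follow the particle in. The aptamer binds CD30, the siRNA reaches the cytoplasm, and NPM-ALK falls. If our subline has no need for ALK, that loss changes neither division nor survival. So if we imagine finding dead cells and wrongly concluding that they depend on ALK, something else must have killed them.

Our first suspect is polyethyleneimine, which can damage membranes and trigger apoptosis. That generally takes roughly several micrograms per millilitre or more. We have 0.274 μg/ml, about 0.14 μg per well, with the charge partly offset by citrate and RNA, and we wash it away after four hours. We are probably at least tenfold below a troublesome dose. The irrelevant-siRNA wells also receive the same carrier and aptamer, so harm from either would show up there.

What could happen while both controls looked healthy? It would have to be specific to the ALK siRNA sequence, such as its seed region repressing unrelated survival genes. An irrelevant sequence cannot reveal that. To mislead us, though, this particular siRNA would need both a harmful set of off-targets and enough delivery to cause sustained cell loss. After one short, low-dose exposure, that is possible but much less likely than little or no effect. If we did see selective killing, a second, non-overlapping siRNA against the ALK portion of the fusion would test it.

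We should therefore expect the ALK-siRNA wells to look essentially like the untreated and irrelevant-siRNA wells on both days, with similar increases in viable counts and similar background Annexin V staining. Failed delivery would give the same picture, so we should confirm NPM-ALK knockdown around day 2 before presenting the result as evidence of ALK independence.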